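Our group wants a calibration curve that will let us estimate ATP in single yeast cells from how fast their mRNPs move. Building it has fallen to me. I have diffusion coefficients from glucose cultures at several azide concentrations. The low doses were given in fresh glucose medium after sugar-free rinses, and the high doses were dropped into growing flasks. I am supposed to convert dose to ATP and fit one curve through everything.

Delivery changes along my dose axis. Direct addition can roughly double the slowing at a given dose, perhaps through stronger acidification, so this curve could mistake handling for ATP. I will run both routes side by side, then rebuild the series with one: five sugar-free washes, followed by 30 minutes in 2% glucose with azide. Each point needs measured ATP, cytosolic pH and volume. The evidence for pH is correlative, so I will test it with pH-matched sorbate. If that reproduces the slowing with ATP preserved, mobility cannot serve as our ATP gauge.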